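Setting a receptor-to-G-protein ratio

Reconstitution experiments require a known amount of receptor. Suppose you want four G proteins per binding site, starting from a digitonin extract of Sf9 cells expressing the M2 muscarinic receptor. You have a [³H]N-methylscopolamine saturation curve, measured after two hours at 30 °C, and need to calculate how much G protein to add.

First repeat the curve with a 15-hour incubation. Binding in this extract peaks near 20 minutes and then falls, so the two-hour capacity may be inflated. The fall apparently reflects sites shifting toward lower affinity, which waiting five dissociation half-lives does not allow for. Confirm that low, middle, and high concentrations give steady, nonzero binding at 9, 15, and 21 hours, since continuing loss would suggest inactivation. Then multiply the plateau capacity, in moles, by four. State the ratio per N-methylscopolamine site, because capacity depends on the radioligand.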